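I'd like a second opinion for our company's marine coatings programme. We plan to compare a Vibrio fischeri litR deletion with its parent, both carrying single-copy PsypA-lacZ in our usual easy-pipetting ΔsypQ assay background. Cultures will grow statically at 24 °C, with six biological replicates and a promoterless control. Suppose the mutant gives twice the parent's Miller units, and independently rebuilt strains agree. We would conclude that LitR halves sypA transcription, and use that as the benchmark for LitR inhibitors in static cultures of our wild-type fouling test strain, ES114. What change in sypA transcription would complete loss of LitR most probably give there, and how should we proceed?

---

Six replicates and independently rebuilt strains would make noise or a stray mutation unlikely. The single-copy reporter avoids plasmid copy effects, and the promoterless control covers background activity. The twofold difference would thus be credible in the strains measured.

Both of those strains lack sypQ, however, whereas ES114 does not. Carrying the benchmark across assumes that this deletion merely makes pipetting easier. SypQ is a glycosyltransferase needed to make the Syp polysaccharide, so the deletion breaks the very pathway whose transcription is being measured. Interrupting polysaccharide assembly can strand lipid-linked intermediates and disturb the envelope, and syp transcription is controlled by membrane sensor kinases that might respond. The deletion also prevents cohesive biofilm formation, which in static culture affects oxygen supply, local cell density and quorum signalling.

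Sharing the deletion does not cancel these effects if they interact with LitR. Loss of LitR could amplify an input that is present only when assembly is blocked, and every rebuilt strain would reproduce that result. Nor would an effect of LitR on biofilm require a change at the sypA promoter, since it could act through other matrix components or after transcription. With syp expression normally low in ES114 in ordinary laboratory culture, removing one indirect restraint may achieve little without an activating signal.

The best expectation for ES114 is therefore little or no change in sypA transcription, rather than a doubling. This is a tentative inference about the size of the effect, but it is much more certain that the proposed comparison cannot establish the wild-type benchmark.

Before screening inhibitors, compare ES114 and its litR deletion with sypQ intact, alongside the existing pair under the same static conditions. Harvest whole cultures and normalise reporter activity to protein, so that clumping does not distort the result. Adopt sypA as the benchmark only if the difference persists with sypQ intact.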